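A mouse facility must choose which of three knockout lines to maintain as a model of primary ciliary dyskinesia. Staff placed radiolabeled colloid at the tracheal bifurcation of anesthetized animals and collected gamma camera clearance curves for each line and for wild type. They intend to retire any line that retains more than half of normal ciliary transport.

**Can these curves justify retiring a line?**

No. Breathing can sustain roughly 80% of normal clearance despite immotile cilia, so the best model might be discarded. Subtracting a background fails because airflow matters mainly when cilia fail.

**What should decide instead?**

Deliver tracer and image immediately after euthanasia, at 37°C. Compare initial clearance slopes as 100 × knockout/wild type.

**What needs verifying first?**

Findings vary between labs, so confirm that euthanized wild types clear near their live rate and that known immotile mice drop to almost zero.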